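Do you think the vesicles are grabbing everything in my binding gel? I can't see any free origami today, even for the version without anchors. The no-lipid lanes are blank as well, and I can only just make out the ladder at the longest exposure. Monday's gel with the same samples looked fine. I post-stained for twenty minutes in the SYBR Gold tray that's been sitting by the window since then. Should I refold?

Don't refold yet, because your stain has almost certainly faded. SYBR Gold is light sensitive, and that tray has been by a window since Monday. Vesicles can't explain blank no-lipid lanes or a faint ladder, and neither can bad folding account for the ladder.

Put the same gel into fresh stain, diluted 1:10,000 in TE or TBE at about pH 8, in a clean plastic tray. Cover it with foil, rock it for 30 to 40 minutes, and image with Monday's settings. If the ladder and no-lipid bands return, you can read the binding result as usual. Should the anchor-free origami still vanish only when vesicles are present, you have nonspecific sticking, often from magnesium. In that case, exchange origami and vesicles into magnesium-free buffer with 500 mM NaCl and run cold, leaving magnesium out of the gel and running buffer too, since added salt disperses in the wells. This doesn't work for every system, so check folding by AFM and repeat the anchor-free control.

If the ladder stays faint, check the imager's illumination and filter, then try another aliquot of stain. A microlitre of ladder mixed with diluted stain and spotted on cling film should glow, which tests both quickly. Only if the ladder recovers and the no-lipid lanes stay blank would I suspect the samples, and then I'd run some origami stock directly before refolding.

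If the gel has sat overnight, the bands may have spread enough to warrant a rerun. For future gels, make the stain on the day and keep it covered.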